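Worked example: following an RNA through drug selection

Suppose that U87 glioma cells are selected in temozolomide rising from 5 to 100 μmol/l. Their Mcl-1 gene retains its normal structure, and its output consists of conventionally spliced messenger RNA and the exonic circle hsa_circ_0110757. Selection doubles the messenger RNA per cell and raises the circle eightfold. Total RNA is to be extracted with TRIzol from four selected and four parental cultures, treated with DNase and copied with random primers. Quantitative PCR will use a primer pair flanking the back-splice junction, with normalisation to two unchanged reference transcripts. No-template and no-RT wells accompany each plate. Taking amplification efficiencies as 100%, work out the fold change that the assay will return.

Start with which molecules your primers can amplify. A back-splice joins the downstream end of an exon to an upstream start, so primers flanking that junction face each other on the circle. On conventionally spliced Mcl-1 messenger RNA, the same primers point away from each other. They can bind its cDNA, but cannot amplify it exponentially, so the doubling of the message does not enter the result.

You might wonder whether something else could supply the same junction. A tandem exon duplication or a trans-spliced transcript could, but the stated normal gene and its two products exclude both. Residual genomic DNA has the same outward primer orientation and is further covered by DNase and the no-RT wells. Template switching during reverse transcription can occasionally imitate a junction, but it would have to supply about a sixth of the parental signal just to lower the answer from eight to seven. Nothing here suggests such a frequent, precisely placed artefact.

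Reverse transcriptase can also travel around a circle more than once, producing several junction copies from one molecule. That can inflate an absolute count, but the circle is the same in both groups, so the factor cancels in their ratio. Random primers copy the circle without needing a poly(A) tail, and your two unchanged references correct for input.

At 100% efficiency, eight times as much template crosses the threshold three cycles earlier. The references do not shift, so ΔΔCt for selected against parental cultures is −3, and the fold change is 2³. Your assay will return an eightfold increase, reflecting the circle alone.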